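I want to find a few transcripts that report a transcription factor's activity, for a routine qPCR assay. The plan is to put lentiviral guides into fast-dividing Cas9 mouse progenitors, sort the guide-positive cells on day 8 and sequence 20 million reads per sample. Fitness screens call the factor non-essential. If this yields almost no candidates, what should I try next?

Best answer: Look at the eight days during which nothing is sampled. A disturbed system keeps changing, and recovery can bring it so near its starting point that the endpoint hides a large excursion. Drug formulators meet this in simulated digestion of some lipid formulations. The drug in the watery phase plunges within minutes and then partly returns, possibly because early digestion products briefly overload the medium.

Your disturbance is loss of the factor. The recovery could come from knockouts compensating, or from cells with a working copy outgrowing them, and the cause hasn't been established. You could therefore reject excellent markers, and deeper sequencing wouldn't restore a difference that has gone.

In these pools, hundreds of genes can respond on days 3–5 and look normal by about day 7, despite sorting and a non-essential score. Experience elsewhere is mixed, so test it in your line before trusting a blank. Harvest next on day 4, ideally with days 3, 5 and 7 and controls for each. Use three separate guides and about eight replicates. Because the knockouts are diluted, accept FDR below 0.1 and absolute log2 fold change above 0.2, then pick early markers that agree across guides and neighbouring days.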